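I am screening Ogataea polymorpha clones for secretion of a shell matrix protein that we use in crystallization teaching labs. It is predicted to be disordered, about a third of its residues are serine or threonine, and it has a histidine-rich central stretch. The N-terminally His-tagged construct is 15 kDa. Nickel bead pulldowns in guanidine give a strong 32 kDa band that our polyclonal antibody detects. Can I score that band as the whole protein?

Score it as "32 kDa, antibody-positive, possibly truncated" until you have checked its ends. Secreted disordered proteins are easy targets for host proteases, and O-linked sugars can leave even a short remnant running well above 15 kDa. The beads may also recover remnants that have no tag. Your central histidines could explain such capture, though this mechanism is inferred and would need a mutant to confirm it.

Begin with one strong clone and get an Edman read of its 32 kDa band and any other major bands. Locate each start on your construct, noting whether it follows a lysine or arginine, as yapsin cuts often do. The remaining residue count times roughly 110 Da is the most polypeptide that species can contain.

Next, probe duplicate blots with anti-His and your polyclonal, and check a stained gel near the dye front. A tag signal confined to a small fragment points to cleavage. A version tagged at the C terminus will let you examine that end. Rank clones by the 32 kDa band only once you know what it contains.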